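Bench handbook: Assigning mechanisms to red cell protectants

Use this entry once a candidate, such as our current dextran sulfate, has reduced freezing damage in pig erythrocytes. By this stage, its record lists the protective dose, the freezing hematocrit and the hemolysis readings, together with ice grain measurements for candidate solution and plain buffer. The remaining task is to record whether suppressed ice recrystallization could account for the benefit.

Comparing candidate solution with buffer is customary, but it can miss inhibition that requires cells.

1. Repeat that pair alongside washed cells with and without candidate, because cells alone might obstruct ice.
2. Match the working dose and hematocrit, in independent triplicates, so that results reflect actual freezing.
3. Divide treated by untreated grain size within each pair. A with-cells ratio clearly below both one and the cell-free ratio indicates cell-dependent inhibition.
4. Record this only as a possible contributor, because evidence is limited and smaller grains do not prove protection.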